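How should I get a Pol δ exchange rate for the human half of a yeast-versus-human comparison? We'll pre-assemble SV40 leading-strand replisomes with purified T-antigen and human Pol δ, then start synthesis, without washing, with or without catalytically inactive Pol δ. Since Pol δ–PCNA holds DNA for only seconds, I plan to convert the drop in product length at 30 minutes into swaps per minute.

That drop won't measure swapping. With T-antigen, Pol δ–PCNA stays for minutes, including pauses, and inactive enzyme takes over only after it leaves. Your endpoint will shorten because the mutant blocks further extension by free active polymerase. On washed single molecules, uninterrupted runs actually measure longer with either form added.

Run time courses with inactive enzyme, equally concentrated active enzyme, and washed complexes without competitor. Titrate the mutant, expecting normal growth followed by a dose-independent plateau. Report displacement only if it halts synthesis before the washed replisomes stop by themselves.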